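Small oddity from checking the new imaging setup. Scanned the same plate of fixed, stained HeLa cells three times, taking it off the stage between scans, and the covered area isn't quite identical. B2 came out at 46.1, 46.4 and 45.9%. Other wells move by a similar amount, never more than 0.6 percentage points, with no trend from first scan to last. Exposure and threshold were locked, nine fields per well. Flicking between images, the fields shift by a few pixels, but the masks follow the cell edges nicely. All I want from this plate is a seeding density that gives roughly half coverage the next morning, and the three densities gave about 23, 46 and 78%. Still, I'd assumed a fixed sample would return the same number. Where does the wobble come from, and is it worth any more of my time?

That wobble is normal measurement noise, and it isn't worth any more of your time. The plate never reseats in exactly the same position, so each field gains and loses a sliver of cells at its borders. Tiny differences in focus, illumination and camera noise also nudge pixels at the cell edges above or below your locked threshold.

Your largest variation is 0.6 percentage points, against gaps of 23 and 32 between densities, so it can't affect your choice. Use the density that gave 46%, and note the 0.6 points as a handy repeatability benchmark for the new setup.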